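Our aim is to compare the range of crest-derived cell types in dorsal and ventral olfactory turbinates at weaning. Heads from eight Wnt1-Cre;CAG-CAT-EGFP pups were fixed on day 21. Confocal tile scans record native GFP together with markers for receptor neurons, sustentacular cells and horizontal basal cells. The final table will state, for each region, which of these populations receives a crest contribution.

**Rationale.** These scans alone could omit a whole population. Postnatal receptor neurons can remain negative among labelled neighbours when either Wnt1-Cre or P0-Cre drives CAG-CAT-EGFP, yet a proportion are positive in P0-Cre;ROSA26-lacZ mice. Reports are inconsistent across groups, so we will check for this difference locally.

**Crosses.** Each driver will be paired with each reporter. Neuronal counts will come from ROSA26-lacZ.

**Rule for absence.** We will enter "no contribution detected" only after two validations. First, a stage-matched control Cre must recombine that reporter efficiently. Second, in day-21 germline-recombined pups, labelled cells must make up nearly all marker-positive cells of that type in that region. If either fails, the entry will read "undetermined".

**Measurement.** Both reporter proteins will be immunostained, with cutoffs taken from Cre-negative littermates processed alongside. Sections will span the turbinates to capture scattered clusters, and fractions will be listed by pup, region, cell type and reporter.

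**Attribution.** Before assigning crest ancestry, we will require support from both drivers and examine the epithelium for local Cre expression.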